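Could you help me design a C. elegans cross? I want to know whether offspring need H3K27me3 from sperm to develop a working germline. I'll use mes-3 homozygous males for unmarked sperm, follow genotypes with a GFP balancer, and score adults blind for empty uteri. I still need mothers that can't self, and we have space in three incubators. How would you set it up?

You're removing one thing while leaving its surroundings to convenience. A loss that is bearable alone may become decisive alongside a second handicap. Cultured neurons, for instance, tolerate low glucose, yet fare badly on it when a glycolysis inhibitor is present, possibly because fuel use falls below a minimum. Unmarked sperm could be similarly bearable with the wrong mothers, and you would call the mark dispensable.

For unknown reasons, sterility is reported to need mothers carrying both mes-3/+ and fem-2(ts). Treat the feminizing mutation as part of the sensitization, since fog-2 hasn't been validated.

Take both parents from mes-3(bn35)/hT2-GFP; fem-2(b245ts), kept at 15 °C. Move L4s to 24 °C, pick their GFP-positive daughters, and confirm that they don't self. Mate them at 15 °C to GFP-negative males or heterozygous control brothers, and rear the broods there. Even heterozygous offspring of unmarked sperm are mostly sterile this way, so if another design gives fertile worms, question its mothers and temperatures before invoking zygotic rescue.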